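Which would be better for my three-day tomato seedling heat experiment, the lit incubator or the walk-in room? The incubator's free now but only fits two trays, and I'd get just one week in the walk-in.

I'd use the incubator, provided two trays can hold all your genotypes with about 10 to 12 seedlings each. It's free now, and you can repeat the experiment three times, which is more convincing than one large run and leaves room to adjust the severity.

1. Log temperature at leaf height for a day with the lights on, since small incubators often have hot spots. Aim for 60 to 70% humidity and at least 150 to 200 µmol/m²/s of light.
2. Pilot a few spare seedlings with two to four true leaves. Start at 38°C days and 28 to 30°C nights for moderate stress, or 42°C days for clear injury.
3. Mix genotypes within both trays, swap tray positions daily and water from below, as small cells dry quickly.
4. Keep controls at about 25°C days and 20°C nights under matching light, and score again after a week of recovery.

The walk-in is better if you need many lines compared at once, or if the incubator proves too dim or uneven. A week allows one day to stabilise the room and one comfortable run, but two would be very tight. In that case, pilot in the incubator now and sow about three weeks before your slot. If only space is limiting, split the lines across incubator runs with a common check variety in each.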